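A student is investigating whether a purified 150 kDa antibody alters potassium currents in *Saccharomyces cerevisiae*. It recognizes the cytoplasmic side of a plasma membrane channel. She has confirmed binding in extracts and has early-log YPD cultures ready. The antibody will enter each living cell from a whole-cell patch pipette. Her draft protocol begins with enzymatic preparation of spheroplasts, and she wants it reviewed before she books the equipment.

**1. When is wall removal wasted effort in protein delivery?**

It offers no demonstrated benefit when Xfect is the carrier, because even very large enzymes then enter intact yeast about as readily as spheroplasts.

**2. Which detail decides this case?**

She uses a patch pipette, whose glass must seal directly against bare plasma membrane. A wall prevents that contact.

**3. How should she proceed?**

She should digest the wall as drafted, support the spheroplasts osmotically, form a gigaohm seal, and break in. She can then compare currents with those recorded using an irrelevant antibody.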